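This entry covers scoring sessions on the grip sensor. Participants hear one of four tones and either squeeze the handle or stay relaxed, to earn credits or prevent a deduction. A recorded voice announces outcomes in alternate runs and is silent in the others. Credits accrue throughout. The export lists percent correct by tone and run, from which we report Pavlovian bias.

1. Score announced and silent runs separately, because silence can enlarge bias and pooling hides this. Use (squeeze-to-win − squeeze-to-avoid) + (relax-to-avoid − relax-to-win).
2. Expect higher silent scores, since responding tends to drop mainly for loss cues. Evidence is sparse, so check the difference, adjusting for run number.
3. Plot all four accuracies, because their average can improve while bias grows.
4. Leave the cause open, because both a weaker sense of control and general reluctance to squeeze can produce this pattern.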